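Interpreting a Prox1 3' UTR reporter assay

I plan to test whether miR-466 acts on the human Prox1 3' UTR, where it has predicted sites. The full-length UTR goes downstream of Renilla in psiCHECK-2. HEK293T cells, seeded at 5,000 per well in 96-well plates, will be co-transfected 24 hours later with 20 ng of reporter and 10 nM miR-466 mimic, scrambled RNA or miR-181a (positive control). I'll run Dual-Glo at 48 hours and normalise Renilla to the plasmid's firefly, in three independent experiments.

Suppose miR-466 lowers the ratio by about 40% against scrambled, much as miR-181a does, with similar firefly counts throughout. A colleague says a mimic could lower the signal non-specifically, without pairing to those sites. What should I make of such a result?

Let's draw both luciferases on one plasmid and ask what else each ingredient could do. Lipid can stress cells, and an RNA duplex can compete for Argonaute, but the scrambled wells share those burdens, assuming matched chemistry. Cell loss, poor transfection or a general fall in translation would also lower firefly. To explain our result, a nonspecific effect must cut Renilla by 40% while sparing firefly, and do so with miR-466 but not scrambled RNA. At 10 nM, that is unlikely.

A narrower possibility is that miR-466 pairs with the Renilla coding sequence, or represses a factor affecting its promoter or the UTR. Firefly could miss that. However, coding-region matches usually repress weakly, and an indirect route needs an extra coincidence, whereas 40% is an ordinary effect for predicted UTR sites. The miR-181a result shows that our assay responds, although it cannot establish miR-466's specificity.

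We should therefore read this as good evidence that miR-466 represses the Prox1 3' UTR reporter, most likely directly. To assign the effect to those particular sites, we would mutate their seed matches and expect repression to weaken or disappear, with empty psiCHECK-2 alongside.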